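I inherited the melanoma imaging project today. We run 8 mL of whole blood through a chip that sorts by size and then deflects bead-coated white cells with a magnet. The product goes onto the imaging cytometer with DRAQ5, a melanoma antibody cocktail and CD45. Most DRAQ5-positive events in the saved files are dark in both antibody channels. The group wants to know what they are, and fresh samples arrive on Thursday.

Both the magnet and my leukocyte stain depend on surface antigens, while the sorter responds only to size. A bare nucleus would pass through all three unrecognized. Such nuclei could be roughly two thirds of my double-negative events, with erythroblasts well behind, so extra antibodies alone would probably leave most unnamed. For the saved files, that remains an unconfirmed interpretation.

On Thursday I will add fluorescent concanavalin A to label nuclear envelope glycans, along with CD16, glycophorin A and CD41. The lectin binds cell surfaces too, so I must first titrate it on intact cells and isolated nuclei.

After excluding melanoma-positive events, I will call lectin-only events bare nuclei, CD45/CD16-only events leukocytes and glycophorin A-only events erythroblasts. Megakaryocytes need CD41 alone, in a continuous rim, with suitable morphology. Anything else stays unclassified. Each count gets divided by 8 mL and, separately, by total background.

These classes can cover over 90%, although that expectation rests on little evidence. I will check that my nuclei lack cytoplasm in brightfield and run healthy blood alongside.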